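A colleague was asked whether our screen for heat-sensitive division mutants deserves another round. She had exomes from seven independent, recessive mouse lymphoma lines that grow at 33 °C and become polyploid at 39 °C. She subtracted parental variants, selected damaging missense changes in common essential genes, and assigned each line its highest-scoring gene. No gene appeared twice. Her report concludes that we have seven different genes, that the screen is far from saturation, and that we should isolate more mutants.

Review: The recommendation depends on the gene count, and these assignments cannot yet support one. A cell can be heat-sensitive because it has entirely lost a gene that matters only at high temperature. The missense filter hides truncations in such a gene, and the essential gene list, compiled at 37 °C, hides its remaining alleles. Several lines could share that one cause and each still be assigned a different bystander.

I would redo the work in this order.

First, stain each line for DNA, tubulin and actin after a day at either temperature. Polyploidy alone does not tell us which stage failed.

Second, and most important, rebuild the table without the essentiality cutoff. Admit all nonparental homozygous or hemizygous nonsense, frameshift, canonical splice, missense and in-frame changes, regardless of position.

Third, shorten it by matching gene function to each defect. Allow related processes, since lines with the same causal gene can look different, and trust annotation less where the arrest is indistinct.

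Fourth, look again for recurrence. A stop in one line and a substitution in another make a strong lead. Neither a close paralog nor a normal blot for the substituted protein cancels it.

Fifth, test cDNAs representing both explanations: conserved substitutions in essential genes, and truncating or damaging changes in any gene. Begin with good functional matches and divide the leftover capacity between the classes. Assign a gene only when its normal cDNA restores growth and morphology and its mutant cDNA fails.

Finally, check for the protein at 33 °C and derive parental knockouts at that temperature. Compare them at 33, 37 and 39 °C, with and without re-expression, to learn whether the requirement itself changes with heat.

The frequency of such nulls is unknown, and she may still have seven genes. We should count confirmed assignments before paying for another round.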